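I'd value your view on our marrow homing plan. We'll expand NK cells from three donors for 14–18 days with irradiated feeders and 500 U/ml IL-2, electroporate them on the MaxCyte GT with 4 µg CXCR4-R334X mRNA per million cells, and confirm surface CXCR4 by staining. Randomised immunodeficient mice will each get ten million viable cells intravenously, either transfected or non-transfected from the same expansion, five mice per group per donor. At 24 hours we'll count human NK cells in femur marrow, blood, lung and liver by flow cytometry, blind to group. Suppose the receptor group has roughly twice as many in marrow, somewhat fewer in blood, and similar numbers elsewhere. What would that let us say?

Consider what one of your NK cells goes through. After two weeks with feeders and IL-2, it is activated and probably low in surface CXCR4. It is pulsed, reseals within minutes and makes new receptor over the next few hours. Once injected, it pauses in the lung, recirculates and meets marrow CXCL12, whose mouse form activates human CXCR4 well. The truncated receptor is poorly desensitised and internalised, so the cell tends to stay.

One concern is whether the receptor lasts long enough. Expression from mRNA typically fades over roughly one to three days, and the cell also loses its IL-2 on injection. However, much of the marrow entry should occur in the first several hours, while expression is strong. Both groups face the same cytokine withdrawal, and you count human NK cells whether or not they still display the receptor. Fading would more likely shrink your difference than create it.

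The other concern is that only the transfected cell experiences the pulse and an RNA load. To explain your result, that stress would have to double marrow accumulation by itself. Its usual effects are somewhat poorer survival or motility, and you are matching viable doses. A general survival advantage should raise counts across tissues, while altered trapping should show in lung or liver. More cells in marrow, fewer in blood and no change elsewhere fits CXCL12-directed redistribution much better. Mock-electroporated cells would tighten the attribution, but I would not expect them to overturn it.

If the pattern holds across donors, you could say that CXCR4-R334X mRNA transfection roughly doubles the marrow accumulation of expanded human NK cells at 24 hours in these mice, most likely through increased entry, retention or both. The plan supports that claim. Superiority over wild-type CXCR4, lasting residence and antitumour benefit would each need their own experiment.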